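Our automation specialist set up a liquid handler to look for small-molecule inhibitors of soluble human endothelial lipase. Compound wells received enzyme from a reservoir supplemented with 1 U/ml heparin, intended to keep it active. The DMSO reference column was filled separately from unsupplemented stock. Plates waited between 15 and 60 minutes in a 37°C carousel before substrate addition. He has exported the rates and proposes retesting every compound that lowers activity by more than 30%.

The hit list should wait until compound and reference wells have been filled from the same reservoir. Heparin stabilizes lipoprotein lipase, but it can make soluble endothelial lipase fade faster. Inactive compounds could appear roughly 40% inhibitory after half an hour in the carousel, and about two-thirds inhibitory after an hour. Whole plates could pass his cutoff simply by waiting.

He should rerun with DMSO controls on every plate, identical heparin throughout, and a fixed interval between warming and reading. Each compound's score is then 1 − (compound rate / same-plate DMSO rate), after blank subtraction. Keeping the reservoir cold and reading at room temperature will preserve more signal. Correcting the old data for initial activity would not help, because the gap grows during the wait.

Support for this destabilization is still sparse, so a compound-free plate should come first. He can warm enzyme with and without heparin for several intervals spanning the queue, and include wells given heparin just before reading to detect optical or other assay interference. If heparin speeds the loss, he should drop the supplement.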